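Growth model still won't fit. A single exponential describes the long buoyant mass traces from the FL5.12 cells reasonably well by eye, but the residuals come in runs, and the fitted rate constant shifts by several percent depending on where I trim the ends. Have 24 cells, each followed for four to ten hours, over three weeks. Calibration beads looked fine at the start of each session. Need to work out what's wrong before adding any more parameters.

Most likely the growth isn't quite exponential, because specific growth rate varies through the cell cycle. Drift comes next, since starting beads can't exclude it. Plot all 24 residual traces three ways.

- If they line up by mass or time to division, suspect biology. Fit interphase separately and plot specific growth rate against mass.
- If they line up by clock time or baseline frequency, suspect drift and stabilise the temperature. A ten-hour bead run will confirm it.
- If they line up by time since loading, suspect settling or deteriorating medium. Drop a fixed initial period or refresh the medium.

Check that you're fitting unsmoothed data, since smoothing itself creates runs. If nothing aligns and the bead stays flat, keep the exponential as an average, fix one trimming rule, and bootstrap across cells for uncertainty.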